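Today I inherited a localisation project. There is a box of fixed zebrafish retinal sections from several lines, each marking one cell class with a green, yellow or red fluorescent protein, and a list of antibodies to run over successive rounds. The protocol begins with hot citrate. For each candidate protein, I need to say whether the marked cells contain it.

The usual approach is to regard boiled sections as blank and assign dyes freely, but that extends GFP's behaviour to proteins that may not share it. GFP can go dark while YFP and DsRed come through both boiling and lithium borohydride. YFP then reads as a 488 dye and DsRed as a 555 dye. I could call rods positive for every green-labelled candidate on reporter light alone.

The evidence covers few larval lines, and findings differ among groups, so my first job is a check of each line. I will record unstained sections before and after the full treatment, at the exposure intended for antibodies, with treated non-transgenic siblings as my baseline.

Any reporter still above baseline keeps its channel for the whole series and serves as my cell marker. Candidates move to far-red or onto sibling tissue. Where GFP is demonstrably gone, I can borrow its channel and bring it back with anti-GFP at the end.

Each positive call must also vanish without primary in that same line.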